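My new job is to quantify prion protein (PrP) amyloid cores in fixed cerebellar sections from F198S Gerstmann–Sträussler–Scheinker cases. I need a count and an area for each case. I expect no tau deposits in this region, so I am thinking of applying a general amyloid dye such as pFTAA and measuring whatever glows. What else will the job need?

Wait, what glows would be the wrong structure. In this tissue pFTAA misses the cores and lights their rims, and switching to HS-84 gives the same problem. Ruling out tau doesn't make the glow PrP, either. Amyloid-β surrounds many cores and probably accounts for it.

Thioflavin S does show the cores, though it picks up amyloid-β too. So I need two neighbouring slides, one with mid-region PrP antibody to confirm cores and one with amyloid-β antibody to help separate rims. I'll take my counts and areas from confirmed thioflavin S cores.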